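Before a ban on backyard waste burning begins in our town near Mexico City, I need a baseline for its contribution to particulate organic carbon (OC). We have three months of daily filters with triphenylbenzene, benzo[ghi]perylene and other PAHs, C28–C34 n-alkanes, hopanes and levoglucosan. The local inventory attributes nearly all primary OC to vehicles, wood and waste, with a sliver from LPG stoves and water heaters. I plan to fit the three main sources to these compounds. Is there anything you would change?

I would make LPG a fourth source in your chemical mass balance, borrowing a natural gas profile if needed. The inventory ranks sources by OC, whereas the fit responds to markers, and that sliver may account for much of your benzo[ghi]perylene.

If waste has to supply that PAH, the extra OC it needs is roughly the gas OC multiplied by the ratio of their PAH-to-OC values, gas over waste. That ratio can be large. Triphenylbenzene resists the increase only as strongly as its uncertainty weighting allows, so your baseline could end up about 50% higher.

Run the four-source model first, then an otherwise identical one without LPG. Compare all contributions and the calculated versus measured triphenylbenzene. An overshoot suggests waste is covering for something else. Expect R² and χ² to tell you little, and do not favor a run because it leaves less OC unassigned.

Publish the version containing LPG, since you know the fuel is burned there. My rough figure has little evidence behind it, so state the sensitivity you actually find.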